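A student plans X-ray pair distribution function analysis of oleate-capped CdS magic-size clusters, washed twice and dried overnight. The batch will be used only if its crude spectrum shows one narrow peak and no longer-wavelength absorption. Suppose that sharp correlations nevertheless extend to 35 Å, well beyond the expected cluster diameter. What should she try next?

Overheating during synthesis is the obvious suspect, but a clean crude spectrum argues against it.

That leaves the interval between inspection and measurement, when processing can generate forms that were never in the starting material. Coupling amino esters with hot base, for instance, can give an isomer mixture from pure reactants, probably through reversible proton removal. Her workup may similarly have supplied larger crystals, making the clusters seem too big and too ordered.

She should remake them with phenylacetate, because oleate-capped clusters can partly become quantum dots during purification. This is unexplained and not seen everywhere, so she should follow absorption through every wash and drying. Sharp correlations should then end by 10–20 Å. She must also control temperature while drying, storing and scanning, since powder can switch to the 311 nm isomer at 15 °C and to the 322 nm isomer at 50 °C.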